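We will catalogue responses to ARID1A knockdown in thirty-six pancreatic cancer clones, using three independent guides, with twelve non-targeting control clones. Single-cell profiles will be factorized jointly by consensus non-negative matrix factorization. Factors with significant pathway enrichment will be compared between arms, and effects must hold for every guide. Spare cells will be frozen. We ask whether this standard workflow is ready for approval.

Off-target effects are the obvious objection, but agreement among three guides answers it adequately. My concern is that one compulsory qualification decides what gets examined at all. Real cases that cannot meet it vanish as a class, and the survivors appear to confirm the assumption behind it. In sorting gut bacteria with a sugar-binding protein, for example, excluding species undetected beforehand removes real binders merely for being rare.

Your qualification is enrichment. A response scattered over unrelated genes would never reach the comparison, even if it dominated most knockdown clones, and the catalogue would make ARID1A loss look too orderly.

Please revise before starting. A recurrent factor without enrichment or strong coexpression can be a variability axis, probably arising as cells derepress different subsets of genes. It should not be called residual, or a shared state, untested. Measure similarity among its highest-usage cells and correlate usage with dispersion in clones of at least twenty cells. Build a null from thirty gene-wise shuffles of 1,500 variable genes plus the factor's top fifty. Similarity should fall below that null and the dispersion correlation above it, with associations surviving depth matching. Use the frozen cells to seek support from ATAC peak entropy, and assess later replication by these properties rather than gene overlap.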